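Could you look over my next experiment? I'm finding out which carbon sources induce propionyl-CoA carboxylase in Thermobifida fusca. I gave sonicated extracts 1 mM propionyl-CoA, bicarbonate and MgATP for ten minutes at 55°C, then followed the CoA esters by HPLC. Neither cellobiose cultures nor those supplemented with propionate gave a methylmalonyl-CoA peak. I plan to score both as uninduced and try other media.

Scoring them as uninduced could write off an active enzyme. At 55°C, your extracts may hydrolyze methylmalonyl-CoA straight to methylmalonate, which your CoA traces would miss.

Keep the same extracts and rerun them with ¹³C-bicarbonate, sampling at 0, 5 and 10 minutes. Dry without hot acid, derivatize with MTBSTFA, and find methylmalonate by GC-MS against a standard, resolved from succinate. Look for m/z 290 rising above natural abundance only when ATP and propionyl-CoA are present. Check thioester survival with a spike, and account for recovery and other product pools before comparing media quantitatively.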